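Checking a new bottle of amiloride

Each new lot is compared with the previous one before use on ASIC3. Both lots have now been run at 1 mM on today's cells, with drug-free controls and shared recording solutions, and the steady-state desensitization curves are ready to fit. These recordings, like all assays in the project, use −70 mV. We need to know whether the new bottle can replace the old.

A quick approval would overstate the expected shift if later assays used positive voltages, where it fades along with pore block. This project stays at −70 mV, so the ordinary comparison is sufficient.

1. Fit normalized currents to 1/[1 + 10^(n(pH50 − pH))]. Let n float, since amiloride reduces steepness.
2. Subtract each lot's midpoint from today's control, because historical values vary.
3. Accept the bottle if the shifts agree within normal replicate scatter. Additional voltages are unnecessary because the check already reproduces the conditions of use.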